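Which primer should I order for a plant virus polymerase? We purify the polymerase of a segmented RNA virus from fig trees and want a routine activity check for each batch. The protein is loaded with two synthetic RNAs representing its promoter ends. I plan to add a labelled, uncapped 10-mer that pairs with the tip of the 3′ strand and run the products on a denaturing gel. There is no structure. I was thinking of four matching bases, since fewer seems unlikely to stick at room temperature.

Order two primers, one with two matching bases and one with three, and keep the rest of the primer constant.

Four matches would be more stable in solution, but your template end is held by a protein. One template base sits at +1, where the incoming nucleotide binds, and the next may be tucked away. A primer that reaches beyond +1 then seats badly. It may extend weakly in a partial nucleotide mix, yet fail when you supply the NTP matching the +1 base, probably because that NTP takes the site.

If a pre-initiation structure appears, check whether the next base is sequestered and start with a primer ending opposite +1. Meanwhile, do this:

1. Provisionally treat base 2, counted from the template's 3′ end, as +1. Run both primers without its matching NTP, provided the template still allows some extension.
2. Repeat with that NTP added, and then with all four. This is the deciding comparison. If a band disappears instead of lengthening, shorten the overlap. Never approve a primer on the partial mix alone.
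3. Run a no-primer reaction with a labelled NTP. It may be blank even with good protein, and a blank does not exclude competition, since an NTP can bind without starting a chain.
4. Using the same label, try a dinucleotide complementary to template bases 1 and 2. Product here shows that the batch is active even if your 10-mer fails.
5. Withhold an NTP to force a stall. Expected length is primer length plus last position copied minus overlap. A 10-mer with two matches stopping after position 7 gives 15 nucleotides. Misincorporation can add bands about two longer.

Should you later join the promoter ends into one template, you may see two long products about ten nucleotides apart, possibly from stopping at or reading through the bound 5′ hook.

The evidence is qualitative and comes from one fish virus enzyme, so let your own comparison choose the overlap.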